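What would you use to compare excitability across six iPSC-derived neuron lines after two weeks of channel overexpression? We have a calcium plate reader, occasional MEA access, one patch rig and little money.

I'd use current clamp for the main comparison. It costs little beyond time, and it distinguishes increased firing from depolarisation block, which calcium and MEA recordings can misread.

1. Pair each line with its own control vector, matching density and age, so you compare the channel's effect within each background.
2. Record blind from about five cells per condition in each of three differentiations. That is 180 cells, or roughly six to eight weeks of patching, so stagger the transductions.
3. Use a potassium gluconate internal with synaptic blockers in the bath. Note resting potential, hold near -70 mV, and apply 500 ms steps in 5 to 10 pA increments.
4. Make the firing versus current curve your main outcome, supported by rheobase, input resistance and capacitance. Treat differentiations as your replicates.

Pilot one line first to check that controls fire repetitively. If they don't, mature them longer, ideally on astrocytes, before starting expression. Avoid excluding cells on resting potential alone, since that could discard your phenotype.

If rig time is tight, screen all six on the plate reader with Fluo-4 (or a red dye if your construct is green), using 5 to 50 mM KCl, then patch the two extremes and their controls. Save the MEA for asking whether the changes alter spontaneous network activity.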